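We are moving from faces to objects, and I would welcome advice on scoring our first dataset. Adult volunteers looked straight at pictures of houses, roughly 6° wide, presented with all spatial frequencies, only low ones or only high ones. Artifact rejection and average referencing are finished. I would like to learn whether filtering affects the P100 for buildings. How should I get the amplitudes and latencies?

Fine detail evokes an early negativity over occipital cortex that can overlap the P100. With small central high-pass faces, O1, Oz and O2 can all dip negative, leaving the standard sites without a P100 to score. Houses might do likewise, but even the face evidence is inconsistent, so treat this as something to test.

Provisionally choose PO7 and PO8 for every picture type. Then graph the three grand averages individually at those five channels, and map the scalp near 100 ms. A single combined trace could look positive despite one inverted condition. Use a channel only when all three traces have a positive crest, however large or small their differences.

Give all conditions the same search range, starting at 60 to 140 ms and ending later if a crest lacks clearance. The face literature agrees on neither the timing order nor the amplitude order, so presume neither for houses.

Record each volunteer's highest local maximum per condition and channel, verify that it precedes the N170, and flag any that are missing. Compare the values by spatial frequency and hemisphere within participants.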